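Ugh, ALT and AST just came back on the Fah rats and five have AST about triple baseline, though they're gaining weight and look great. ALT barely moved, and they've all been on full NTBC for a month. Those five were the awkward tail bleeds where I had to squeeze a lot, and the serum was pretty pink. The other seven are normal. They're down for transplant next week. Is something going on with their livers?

Their livers are very probably fine. Pink serum means haemolysis, and both red cells and squeezed tail tissue release AST with comparatively little ALT. The five high results match the five difficult bleeds, whereas liver injury from inadequate NTBC would usually raise ALT too and slow their growth.

I'd keep next week's transplant booked and do the following in the meantime.

1. Mark those results as haemolysed and leave them out of your baseline. Ask the lab for the haemolysis index if they recorded it, and distrust any potassium, LDH or bilirubin results from the same tubes.
2. If you need a usable pretransplant baseline, rebleed the five a few days before surgery, alongside one or two of the normal rats. Keep the volume small, around 200 µL if the lab can manage with that, and request ALT, AST and CK. AST should be back near baseline, and if it is still up along with CK, muscle is the likely source.
3. For a cleaner sample, warm the tail in water at about 40°C for a minute, use a 23G needle or butterfly in the lateral vein and let the blood drip without milking. The saphenous vein is a good alternative if the tails are still bruised.
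4. Let the blood clot for about 30 minutes, spin at 2,000 g for 10 minutes and take the serum off promptly. Check its colour against white paper before sending it, so you can catch a pink sample the same day.

I'd only hold a rat back if a clean sample showed ALT or bilirubin rising, or persistently high AST with normal CK, or if it started losing weight. In that case, check the NTBC preparation and that cage's water intake first. Otherwise, go ahead with your usual pretransplant conditioning. Just take any repeat sample before you reduce the NTBC, since withdrawal can produce a real enzyme rise.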